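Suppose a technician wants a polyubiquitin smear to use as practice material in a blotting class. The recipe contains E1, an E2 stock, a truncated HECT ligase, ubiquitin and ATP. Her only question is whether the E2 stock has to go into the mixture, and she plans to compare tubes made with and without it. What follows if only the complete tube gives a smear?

Keep the E2 stock in the recipe, on the strength of those two tubes.

The complete tube shows background plus whatever the stock enables. The other shows background alone. Their difference is therefore the effect of the whole stock, including its chemistry, binding surfaces and any contaminants.

That bundling matters when someone claims that the E2 itself carries ubiquitin, because a truncated HECT ligase can give a smear with a noncatalytic variant. Her question concerns the whole stock, which is exactly what the difference measures. She can conclude that it is required and prepare the class material.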